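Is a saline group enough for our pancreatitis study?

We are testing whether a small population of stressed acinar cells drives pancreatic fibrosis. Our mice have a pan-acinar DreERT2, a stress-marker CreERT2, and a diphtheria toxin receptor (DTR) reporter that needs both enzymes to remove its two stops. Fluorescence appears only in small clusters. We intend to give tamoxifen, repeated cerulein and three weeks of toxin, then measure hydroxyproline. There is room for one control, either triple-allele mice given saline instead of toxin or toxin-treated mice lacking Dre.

Saline and Dre-negative groups are the customary choices, but both miss toxin damage to ordinary acinar cells. Dre strips one stop from most of the pancreas. If the other leaks slightly, repeated dosing could scar the gland without any Cre, masking a benefit or making harmless ablation appear damaging.

Use littermates with pan-acinar DreERT2 and the DTR reporter but no Cre, on identical tamoxifen, cerulein and toxin schedules. They share that background injury. They do not match the Cre allele or its activity, so say so in your methods.

Your tidy fluorescence does not settle this, since cells can respond to toxin with too little expression to see. The concern rests on limited liver observations and an unconfirmed mechanism, so test it first. Give Dre/DTR mice tamoxifen without cerulein, then the full course of toxin or saline, and compare acinar death and collagen. Pick the shortest effective course, and change systems if the background nears your expected effect. Keep some sections too, because hydroxyproline cannot show where scars form.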